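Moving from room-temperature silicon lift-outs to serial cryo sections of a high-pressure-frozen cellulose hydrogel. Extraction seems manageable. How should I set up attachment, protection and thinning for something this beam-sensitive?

I'd attach by redeposition, protect with cold-deposited organoplatinum and thin at much lower currents than silicon needs, staying below about −160 °C.

- Attach 3 to 5 µm sections between the bars of a rectangular-mesh copper grid, using single-pass cuts into the adjacent copper at 30 to 100 pA. Your usual platinum weld won't stay local because the precursor condenses everywhere.
- After sectioning, sputter coat against charging. To reduce curtaining, cap the tops with thin GIS platinum, smooth the leading edges from above (about 1 nA with gallium), then coat those edges with roughly 1 µm. Even gentle smoothing through a bare top can leave grooves. The cap's benefit varies between labs, so check for streaks on a trial section.
- Thin at 30 kV, using 300 pA to 1.5 µm, 100 pA to 600 nm and 10 to 30 pA to 200 nm.

Keep SEM imaging brief, around 2 kV and 13 pA, and sacrifice the first section to find the dose that causes bubbling.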